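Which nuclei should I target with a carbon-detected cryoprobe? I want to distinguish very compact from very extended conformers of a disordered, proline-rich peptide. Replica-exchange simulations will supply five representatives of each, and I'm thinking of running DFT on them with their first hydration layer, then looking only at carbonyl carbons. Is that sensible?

With five representatives, that layer removes most of the contrast between conformers, although amide proton shifts come out better. Use UCBShift-X first, as it separates states better and faster. Don't stop at carbonyls, because any atom type might discriminate. Where DFT is necessary, use just COSMO continuum, dielectric 78.4. Not every lab sees the same thing, so pick several residues up front and compare identical frames with and without waters within 4 Å, keeping waters where useful contrast remains. Target nuclei whose means lie over 3.29 pooled standard deviations apart.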